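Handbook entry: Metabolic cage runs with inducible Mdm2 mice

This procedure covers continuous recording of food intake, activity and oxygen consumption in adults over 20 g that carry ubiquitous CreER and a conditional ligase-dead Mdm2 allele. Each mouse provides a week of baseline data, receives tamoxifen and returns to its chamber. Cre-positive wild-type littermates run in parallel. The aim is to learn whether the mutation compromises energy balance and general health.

1. Put subcutaneous induction on the animal protocol. Intraperitoneal tamoxifen in oil can damage the intestine while p53 is accumulating, causing diarrhea and wasting that the chambers would record as a phenotype. Neither baselines nor littermates reveal this, since only injected mutants experience both conditions.
2. Using 20 mg/mL stock, deliver 150 µL (3 mg) under the back skin on day 1 and 100 µL (2 mg) on days 2–4. Vary the site and look for leaks, which reduce the dose.
3. Run a small pilot before booking chambers, because experience with this route effect is slim. Weigh daily and examine the gut on days 5 and 10.
4. Verify switching by allele-specific PCR and confirm p53 accumulation. The two routes should recombine similarly, but an uninduced mouse would also give normal traces. Repeat the PCR after recording, as unswitched cells may take over.
5. Assay plasma lipase, ALT and AST, since pancreas and liver can suffer without weight loss.
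6. If mutants decline around induction, compare routes at equal dose and recombination. Illness confined to one route implicates the procedure.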